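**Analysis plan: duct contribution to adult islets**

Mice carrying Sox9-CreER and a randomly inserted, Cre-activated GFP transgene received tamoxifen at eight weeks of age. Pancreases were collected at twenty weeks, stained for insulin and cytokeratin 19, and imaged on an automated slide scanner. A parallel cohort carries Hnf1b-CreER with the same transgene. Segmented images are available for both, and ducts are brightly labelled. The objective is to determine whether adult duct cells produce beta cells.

We will repeat tracing with ROSA26-YFP, because drivers sharing a reporter share its failures. In postnatal olfactory epithelium, CAG-CAT-EGFP can skip neurons amid labelled neighbours under P0-Cre or Wnt1-Cre, while P0-Cre with ROSA26-lacZ reveals some.

Since findings differ between laboratories, analysts must verify each reporter locally. Ubiquitous CreER induced at eight weeks must recombine it in ducts. Following germline recombination, labelled beta cells divided by all beta cells must approach 100% at twenty weeks. Unless both conditions hold, absent beta-cell labelling will be classed as uninformative.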